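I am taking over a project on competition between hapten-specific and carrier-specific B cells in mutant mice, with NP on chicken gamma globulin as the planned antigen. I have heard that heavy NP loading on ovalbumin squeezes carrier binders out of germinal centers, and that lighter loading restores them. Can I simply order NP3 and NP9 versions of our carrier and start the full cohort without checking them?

No, I need a pilot. With ovalbumin in alum on day 8, NP19 nearly eliminates carrier binders and can hide altered competition, whereas NP9 and NP3 admit both populations, favoring NP and ovalbumin respectively. I expect that trend with our protein, but its tipping point may lie elsewhere.

I'll immunize a few wild-type mice with each light conjugate, stain germinal center cells with NP-PE and labeled carrier, and calculate their ratio. The mutants will wait until I have two loadings with opposite leaders and a healthy minority under each.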